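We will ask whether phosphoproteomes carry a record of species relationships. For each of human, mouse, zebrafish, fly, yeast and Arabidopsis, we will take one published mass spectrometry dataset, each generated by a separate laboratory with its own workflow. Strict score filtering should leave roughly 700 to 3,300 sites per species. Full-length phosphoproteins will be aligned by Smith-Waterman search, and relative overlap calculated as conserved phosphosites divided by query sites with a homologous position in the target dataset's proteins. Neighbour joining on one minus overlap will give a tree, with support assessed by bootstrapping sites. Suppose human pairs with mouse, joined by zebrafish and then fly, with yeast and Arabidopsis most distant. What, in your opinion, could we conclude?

You could conclude that phosphosite overlap carries an evolutionary signal strong enough to recover the accepted relationships among these species, with confidence in each branch set by its bootstrap support.

Separate workflows do sample different sites, and a few thousand sites cover only a small part of a phosphoproteome. For laboratory effects to explain this result, however, the similarities between protocols would have to mirror the phylogeny. Shared methods might plausibly pair human with mouse, but would hardly also place zebrafish and fly correctly. Six species allow 105 unrooted, fully branching trees, so an accidental match has roughly a 1% chance. Technical differences should mainly lower overlap and scramble the branching, and the ordered result indicates that they have not swamped the signal.

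Closer relatives therefore share more detected phosphosites at homologous positions, as expected if the residues and their kinase motifs are inherited. Report the branching order as the finding, treating the overlaps as underestimates of conservation and the branch lengths as rough.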